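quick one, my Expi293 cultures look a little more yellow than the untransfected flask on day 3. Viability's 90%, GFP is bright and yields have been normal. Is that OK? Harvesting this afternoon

Yes, that's fine, so go ahead and harvest. A slightly yellower culture is common after transfection, and GFP itself can add a yellow-green tint when expression is strong. With 90% viability, bright GFP and normal yields, there's no reason to change anything.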